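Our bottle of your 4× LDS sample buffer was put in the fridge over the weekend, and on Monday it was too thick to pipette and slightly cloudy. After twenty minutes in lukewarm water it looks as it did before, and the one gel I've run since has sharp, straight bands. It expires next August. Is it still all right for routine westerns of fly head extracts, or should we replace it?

It's fine to keep using. LDS sample buffer contains a lot of glycerol and detergent, so it thickens and can turn cloudy in the cold. Warming reverses this without harming it, and your sharp bands confirm that it's working.

Invert the bottle gently several times to make sure it's evenly mixed, then keep it tightly capped at room temperature until it expires. If it gets chilled again, warm it at 25 to 37°C until clear. Pipetting slowly with a trimmed tip helps with the normal viscosity.

For your head extracts, carry on using it at 1× with freshly added reducing agent, such as 50 mM DTT, and heat at 70°C for ten minutes.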